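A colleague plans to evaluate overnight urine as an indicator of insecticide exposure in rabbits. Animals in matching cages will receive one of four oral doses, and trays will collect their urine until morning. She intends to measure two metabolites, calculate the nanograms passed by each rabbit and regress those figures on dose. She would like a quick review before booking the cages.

Calculating nanograms is the customary first move, but it may not help. In uniformly housed, pesticide-dosed rats, converting full-day concentrations helps most polar metabolites only slightly and reportedly weakens other analytes' fits. Overnight rabbit samples could behave differently, so she needs her own comparison.

If volume changes with dose, both measures belong in the report. If not, she should regress log concentration on log volume, each centred within dose groups. A slope clearly below −0.5 favours amount. She should book the cages and fit both concentration and amount before choosing her indicator.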